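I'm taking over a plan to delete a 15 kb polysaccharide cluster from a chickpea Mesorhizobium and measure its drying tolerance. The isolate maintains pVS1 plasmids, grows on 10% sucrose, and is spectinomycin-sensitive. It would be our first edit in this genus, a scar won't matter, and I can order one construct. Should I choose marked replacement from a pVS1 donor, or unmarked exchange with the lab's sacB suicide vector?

Most people would ask whether so much sucrose will harm the cells, but this isolate grows on it. I'm more interested in the deadline built into the second route, where recombination has to beat the loss of the donor. If a new host never meets that deadline, there is nothing downstream to enrich. I would have used up my order, and might even take the cluster to be essential.

Among Agrobacterium strains, a suicide method can go from productive to giving no crossovers at all, beyond the help of larger screens or tighter counterselection. With no known explanation, I can't say whether Mesorhizobium does likewise. Junction PCR after a suicide attempt would tell me, but would cost my only construct. Replication ought to improve my chances, though it guarantees nothing, so I'll take pVS1.

Free plasmid will confer resistance too, which means I need two colours. Spectinomycin resistance and sfGFP go between 1 kb arms, with an FRT site on either side in the same orientation. The backbone gets sacB and eforRed. I'll grow eight transformants separately without antibiotics, allowing for this organism's slower growth, then plate on spectinomycin with 10% sucrose. Replacements should be green and remain free of red on restreaking. I'll confirm those with primers outside both arms, then bring in Flp and look for loss of green and a shorter amplicon.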